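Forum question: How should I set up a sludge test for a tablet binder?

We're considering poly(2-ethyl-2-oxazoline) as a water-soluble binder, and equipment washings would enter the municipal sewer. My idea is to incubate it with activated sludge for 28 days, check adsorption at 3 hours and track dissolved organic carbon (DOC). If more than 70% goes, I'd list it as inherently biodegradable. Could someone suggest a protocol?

Best answer: Your binder is a synthetic soluble polymer, and DOC only tells you whether its carbon stays dissolved. A soluble sulfonated polyester in urban sludge can pass the 3-hour check and exceed 70% removal with only about a third biodegraded by oxygen uptake. Whether your polymer behaves that way is unsettled, so assume neither agreement nor a gap. Measure oxygen uptake and DOC in the same bottles.

1. Aerate the sludge overnight, then wash it by three centrifugations at 6,000 RCF for 15 minutes each.
2. Suspend it in pH 7.2 mineral medium at 100–500 mg/L solids, with 2.5–4 mg solids per mg DOC. Start near 100 mg/L to keep the blank low, which means 25–40 mg/L polymer DOC.
3. Use sealed pressure-sensor bottles with NaOH traps, and require passing leak and sulfite checks. Leave enough headspace oxygen for the polymer's full demand plus 1–1.3 mg per mg solids.
4. Include duplicates, sludge blanks, a reference such as benzoate, and toxicity controls. Incubate in darkness at 22–25 °C for 28 days.
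5. Measure initial and final DOC after centrifugation at 6,400 RCF for 15 minutes and 0.45 μm filtration. Calculate removal from blank-corrected values.
6. Calculate percent biodegradation as 100 × (test oxygen uptake − blank uptake) / theoretical or measured chemical oxygen demand of the dose.
7. Require at least 60% reference degradation within 14 days, blanks at most 150 mg O₂/L, replicate relative standard deviation at most 20%, and final pH 6.0–8.5.

The oxygen result decides your listing. It normally stays below 100% because some carbon becomes biomass. If it misses 60% despite high DOC loss, confirm that oxygen was not limiting and report the excess as removal without demonstrated mineralization. List the binder as inherently biodegradable only when oxygen uptake reaches 60%.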